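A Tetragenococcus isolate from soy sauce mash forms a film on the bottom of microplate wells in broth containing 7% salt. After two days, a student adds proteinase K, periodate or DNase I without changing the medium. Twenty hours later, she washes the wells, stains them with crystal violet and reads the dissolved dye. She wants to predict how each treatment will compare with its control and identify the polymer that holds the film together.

Write absorbance as A ≈ b + mq, where b is the cell-free blank, m is biomass surviving the wash, and q is dye signal per unit biomass. For treatment t and its complete buffer control c, subtraction and division give:

R = (At − bt)/(Ac − bc) ≈ (mt/mc) × (qt/qc).

Expecting every reagent to lower R assumes that m falls while q stays fixed. Cutting the scaffold does lower m. Cutting other proteins or sugars, however, may loosen cells without detaching them and raise q. Protease and periodate can therefore give R above one, although this explanation is unproven.

If extracellular DNA is the scaffold, DNase should lower m and hence R. Neither two days of growth nor salty spent medium rules that out. She should thus allow for darker protease and periodate wells alongside paler DNase wells, and test both directions, since strains differ.

One ratio cannot determine two factors. She can estimate mt/mc from attached cell counts or confocal biovolume, then divide R by it. A quotient above one points to increased dye binding.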